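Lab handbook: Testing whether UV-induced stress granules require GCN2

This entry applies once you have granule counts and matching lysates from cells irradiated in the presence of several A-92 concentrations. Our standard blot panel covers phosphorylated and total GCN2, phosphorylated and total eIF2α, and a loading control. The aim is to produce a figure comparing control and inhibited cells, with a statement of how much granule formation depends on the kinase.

These signals arise when UV activates GCN2, which phosphorylates itself at Thr899 and eIF2α at Ser51. A-92 can block the second reaction while largely sparing the first, so selecting the inhibited condition by Thr899 can mean scoring overdosed cells.

1. Include unirradiated partners for vehicle and every dose, because excess A-92 can itself increase Ser51 phosphorylation.

2. Calculate R as phosphorylated over total eIF2α. The surviving response is (R for UV plus drug − baseline) / (R for UV plus vehicle − baseline), where baseline is R for unirradiated vehicle. This isolates the induced signal.

3. Compare granule counts at the lowest dose giving nearly zero without raising its unirradiated partner above baseline. Strong Thr899 staining does not disqualify it, because substrate phosphorylation is blocked.

4. Check blots and counts against GCN2-depleted cells, since results with this drug vary among labs. If other eIF2α kinases contribute, target the level in stressed, depleted cells.

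5. Report remaining granules without escalating the dose, because some form even after GCN2 depletion.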